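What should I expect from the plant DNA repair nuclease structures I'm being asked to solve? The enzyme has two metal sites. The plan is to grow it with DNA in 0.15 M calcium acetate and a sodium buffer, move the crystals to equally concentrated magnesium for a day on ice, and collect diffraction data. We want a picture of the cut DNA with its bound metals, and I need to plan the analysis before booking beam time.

I may well see cut DNA, but I can't predict the metals. In calcium-grown polymerase crystals, catalytic site A can stay mostly calcium through a day-long cold soak in concentrated magnesium. The evidence goes no further than occupancy refinement in one crystal form of human polymerase lambda. For a nuclease, that gives me a possibility to test and no percentage to expect.

The tempting shortcut is to see cleavage, recognize one good magnesium and label both sites alike. That reasoning fails in any enzyme. One site doesn't identify its neighbor, and product that built up over hours doesn't identify the ion bound at freezing. Assigning each site on its own evidence is the most important part of this job.

1. I'll model the cut and uncut DNA without tying either fraction to a metal occupancy.

2. At each site in turn, I'll try magnesium, sodium and a calcium/magnesium mixture whose occupancies can refine.

3. For every run I'll record the difference density, the B-factors of the metal and surrounding oxygens, and the loosely restrained distances. Calcium mislabeled as magnesium tends to leave a positive peak or a suspiciously low B-factor. Sodium scatters much like magnesium but has longer contacts.

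4. If the fits leave doubt, I'll calculate an anomalous difference map. A missing calcium peak means little unless sulfur or phosphorus shows up, so I'll request access to a longer wavelength.

If calcium turns up and we need a pure magnesium complex, repeated washes or calcium-free growth are the first things to try. I'd have to check again afterward, since a site could also be vacant or hold sodium.

I'll accept magnesium where distances are about 2.1 Å and no density is left over. At about 2.4 Å with no excess, I'll let the anomalous map decide between sodium and partial calcium. Where long distances accompany excess density or an anomalous peak, I'll build calcium and refine its occupancy.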